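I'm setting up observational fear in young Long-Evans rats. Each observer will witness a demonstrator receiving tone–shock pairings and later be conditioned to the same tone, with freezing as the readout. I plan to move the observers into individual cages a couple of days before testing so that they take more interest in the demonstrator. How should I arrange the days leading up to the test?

Leave the observers with their cagemates before and between sessions, separating them only briefly for procedures. In young C57BL/6J mice with repeated earlier 24-hour isolations, about two days alone reduces observers' freezing, mainly during their own tone–shock trials. Your plan could therefore shrink the response you want. That may not carry over to rats, so treat it as a risk. If you need to know, randomize cages from one cohort to group or single housing, run them together and compare freezing during conditioning. For the main experiment, use group housing.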